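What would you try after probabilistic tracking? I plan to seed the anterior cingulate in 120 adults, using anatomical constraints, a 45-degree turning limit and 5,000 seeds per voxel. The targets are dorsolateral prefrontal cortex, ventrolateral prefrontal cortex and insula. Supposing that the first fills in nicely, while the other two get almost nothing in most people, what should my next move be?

Best answer. Look at what the empty targets have in common: reaching them means travelling across heavy traffic. A sampler that draws in proportion to strength spends nearly all its draws on the dominant option, and the odds against the weaker one compound over successive steps. Extra seeds leave those odds unchanged.

Your streamlines have to move sideways through the cingulum, forceps minor and anterior thalamic radiation. They get diverted forward or backward, so you could end up dismissing connections that macaque tracing supports.

If the orientation distributions there are mostly anterior–posterior, change their weighting. Align your participants, sample a few hundred matching directions, and calculate the standard deviation of amplitude across people for each voxel and direction. Divide each person's amplitudes by those values, only in the deep frontal crossing. Faint orientations that recur consistently then count for more.

Rerun with your original settings. Gains should be concentrated in the insula and ventrolateral cortex, whereas an equal rise everywhere suggests that you've merely flattened the distributions. Keep both outputs, especially if you use multi-tissue deconvolution, with which this is untested.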